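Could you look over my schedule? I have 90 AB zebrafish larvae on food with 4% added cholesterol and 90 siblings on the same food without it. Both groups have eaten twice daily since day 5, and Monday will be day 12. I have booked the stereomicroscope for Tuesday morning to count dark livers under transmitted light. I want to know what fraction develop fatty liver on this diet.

Move your booking to Wednesday so that the larvae go about 48 hours without food. Lipid droplets darken the liver by scattering light, and this opacity strengthens over two days of fasting. One day is little better than none, so on Tuesday you could miss roughly a quarter of the responders.

Give the last meal at 08:00 on Monday and transfer both groups to clean, food-free water at 10:00. Feed nothing more. At 10:00 on Wednesday, anesthetize and photograph them with fixed illumination, exposure and white balance. Score each liver as dark or clear, then divide its mean gray value by that of adjacent muscle. Lower ratios mean darker livers.

Starvation can itself cause steatosis, so check that the fasted controls stay clear, and confirm lipid in a subset with Oil Red O. The timing rests on limited evidence, so also follow a few larvae from each diet in separate wells at 0, 24 and 48 hours. Report your result as fasting-associated steatosis after a 48-hour fast.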